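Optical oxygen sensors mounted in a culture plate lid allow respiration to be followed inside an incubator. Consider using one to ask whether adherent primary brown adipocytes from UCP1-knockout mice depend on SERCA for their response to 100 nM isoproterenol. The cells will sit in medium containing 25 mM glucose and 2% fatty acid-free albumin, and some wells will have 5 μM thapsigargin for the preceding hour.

Logging should begin while the cells are still untreated. Once the signal is steady, add thapsigargin or vehicle, record through the hour, and add isoproterenol. Allow the readings to settle whenever the lid has been lifted. Each well then supplies two quantities:

Total rise = peak rate − rate before thapsigargin.

Final step = peak rate − rate just before isoproterenol.

Conventional analysis uses the final step alone. Here, however, thapsigargin itself increases resting oxygen use, while the peak is no lower than with vehicle. The final step shortens and the cells appear inhibited. Presenting both quantities makes the cause visible.

The total rise has its own limit, because it combines the effects of drug and agonist and might conceal a missing SERCA component. Use FCCP in neighboring wells to learn whether the peak is capped by respiratory capacity. For confirmation, silence Atp2a2 for 72 hours, and load other cells with 20 μM BAPTA-AM for one hour, checking that each treatment works. Expect little effect from silencing and none detectable from chelation in these adipocytes. With that outcome, conclude that calcium cycling is not a major driver.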